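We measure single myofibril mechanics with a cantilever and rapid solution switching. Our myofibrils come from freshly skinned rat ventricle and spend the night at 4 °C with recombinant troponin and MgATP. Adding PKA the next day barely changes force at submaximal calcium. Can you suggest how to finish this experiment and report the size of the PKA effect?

Reporting a weak effect now could mistake an already phosphorylated baseline for unresponsiveness. Kinases remaining on fresh myofibrils probably use ATP even when chilled, and troponin I can approach one phosphate per molecule by morning. This is extrapolated from trabeculae, so check yours on a Phos-tag blot.

Repeat with dephosphorylation after exchange. Wash away ATP and EGTA, then apply 3,000 units/mL lambda phosphatase with 1 mM MnCl₂ for an hour at room temperature. Wash into relaxing solution, measure immediately, and then add PKA. Other proteins lose phosphate too and may contribute to the response.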